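A quick look at a soft, heat-set pea protein gel suggests a weak protein network. Yet added calcium can thicken the starting mixture enough to trap air, and heating enlarges the bubbles. The gel probably yields because of its holes. Stiffness under tiny deformations, which is less affected by voids, gives a fairer view of the network.

In general, when a test responds to two properties, samples sorted by its result may really have been sorted by the wrong one. Consider a worked case.

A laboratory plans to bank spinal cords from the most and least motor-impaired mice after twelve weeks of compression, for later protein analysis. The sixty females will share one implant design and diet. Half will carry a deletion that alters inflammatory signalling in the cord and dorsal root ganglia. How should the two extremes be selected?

Walkway gait would correspond to squeezing the gel, motor capacity to the network, and pain to the holes. The deletion reaches sensory tissue and could preserve movement while increasing sensitivity. Such mice may guard, with short strides and a broad stance, and land in the impaired set. Proteins associated with pain, or even with protection, would then be catalogued as markers of weakness.

Select instead on swimming, which largely removes paw loading, and on rotarod, each relative to shams of the same genotype. Measure swim speed in water at 25–30°C. Train on the rod for 30 minutes daily over five days, then average three accelerating trials. Do this only at the endpoint, since earlier training might act as rehabilitation. Record von Frey withdrawals and tail flick latency alongside gait at baseline and fortnightly, and label each cord separately for pain, gait and motor capacity.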